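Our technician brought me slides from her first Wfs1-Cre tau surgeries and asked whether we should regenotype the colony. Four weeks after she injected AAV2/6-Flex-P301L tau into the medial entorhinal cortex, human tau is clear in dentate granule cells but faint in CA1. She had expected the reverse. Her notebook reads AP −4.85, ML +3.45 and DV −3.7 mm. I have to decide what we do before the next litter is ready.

Slides like hers arise when the injection is ventral, even with fully specific Cre. At her AP and ML, this driver gives CA1-selective spread from DV −3.3 mm, but going 0.4 mm deeper shifts tau toward the dentate. Regenotyping would not address that. I will have the injection centers and ventral limits mapped blind to the hippocampal staining, move our CA1 experiments to −3.3, and keep this batch separate. Since little evidence defines the transition, we will first confirm the axon targets at each depth with a Cre-dependent reporter.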